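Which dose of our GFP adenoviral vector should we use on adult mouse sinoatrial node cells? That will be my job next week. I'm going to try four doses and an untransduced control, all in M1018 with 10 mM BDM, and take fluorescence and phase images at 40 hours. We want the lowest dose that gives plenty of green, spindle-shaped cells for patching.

I could wrongly blame the vector for rounding, since these cells shorten and ball up in this medium anyway, apart from a few. They stay long and tapered in 20 µM (S)-nitro-blebbistatin. Not every lab sees the same thing, so I'll compare both drugs on untransduced cells first. At 0 and 40 hours, I'll score entire random fields for midline length, cell number and elongated cells as a percentage of all cells. Then I'll titrate in whichever preserves them better. If cells are too scarce for that, I'll titrate in (S)-nitro-blebbistatin.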